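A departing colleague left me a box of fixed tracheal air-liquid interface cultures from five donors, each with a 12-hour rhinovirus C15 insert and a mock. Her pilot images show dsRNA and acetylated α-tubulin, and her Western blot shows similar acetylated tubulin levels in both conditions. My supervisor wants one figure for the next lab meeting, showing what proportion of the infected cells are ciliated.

First I need a FOXJ1 stain, because that should determine which cells I call ciliated. At this time point, an infected cell may have lost its apical tubulin and still be FOXJ1-positive, so tufts would undercount. Her blot doesn't reassure me, since tubulin can move without its total changing.

I'll combine FOXJ1 with dsRNA, tubulin and a nuclear dye, and take my cutoffs from each donor's mock. With complete stacks spaced at 1 µm or finer, I can use side views to find the right nucleus, even when it has been pushed upward. FOXJ1-positive means ciliated. An obvious tuft without FOXJ1 also counts, but gets flagged. Having neither means non-ciliated, and anything untraceable is tallied apart. I'll log apical, dispersed or absent tubulin independently.

My figure will show ciliated over scorable infected cells for each donor, beside the tuft-based value.

Results elsewhere are inconsistent, so I want internal evidence. Tuftless FOXJ1-positive cells could simply be young, which I'll test by comparing their frequency in infected cells, bystanders and mocks. If flags pile up, I'll reconsider FOXJ1.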